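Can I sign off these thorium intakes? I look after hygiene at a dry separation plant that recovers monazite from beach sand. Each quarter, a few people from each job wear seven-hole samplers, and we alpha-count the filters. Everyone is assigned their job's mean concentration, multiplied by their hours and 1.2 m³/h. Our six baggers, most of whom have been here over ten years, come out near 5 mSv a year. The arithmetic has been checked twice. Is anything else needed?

Check the baggers by bioassay first. Job averages can understate intake severalfold, and filters alone won't reveal that.

Start by repairing the air estimate. Measure particle size and use a sampler validated for it, because seven-hole heads can miss half or more of coarse dust. Weigh filters and correct for alpha self-absorption. Sample each bagger repeatedly, and use 1.7 m³/h for heavy lifting.

Then confirm that the expected urinary thorium exceeds detection limits and dietary background. Collect repeated 24-hour urines for ICP-MS, including some from unexposed controls. Use current ICRP models to predict excretion for 1 Bq/day over each person's service, assuming slow (Type S) absorption, nose breathing and your particle size.

Intake in Bq/day = (worker's excretion − control excretion) ÷ predicted excretion.

After several years, the divisor is roughly 0.2 mBq/day. Compare the answer with air estimates for the same years. Add lung counting if feasible, since urine results depend strongly on dissolution rate.

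If a gap persists, investigate sampling, grouping and respirator use, then reassess that person. Don't apply a blanket multiplier.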